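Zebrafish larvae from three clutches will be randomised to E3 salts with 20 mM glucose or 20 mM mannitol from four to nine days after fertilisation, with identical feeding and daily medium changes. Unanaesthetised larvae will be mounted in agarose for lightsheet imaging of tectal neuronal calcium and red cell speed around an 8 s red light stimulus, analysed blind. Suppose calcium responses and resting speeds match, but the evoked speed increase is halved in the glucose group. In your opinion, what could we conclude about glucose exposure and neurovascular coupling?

Neurovascular coupling is the process by which active neurons signal to nearby vessels to increase local blood flow. Imaging tectal calcium and red cell speed around the same stimulus measures both ends of that process, so a weaker neural response can be distinguished from a weaker vascular response to the same activity. Mannitol is a poorly metabolised sugar alcohol, and at 20 mM it matches the osmotic load of the glucose without supplying comparable fuel.

Could the absence of glucose in the mannitol bath make the controls deprived, and so explain the difference? That would require larvae to depend on the water for their glucose, and they do not. Standard E3 contains none, and larvae maintain their supply from yolk, food and their own gluconeogenesis. Both groups are fed identically as the yolk runs out. The mannitol larvae therefore represent normal nutrition at matched osmolarity, which is the right comparison.

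The remaining results make the interpretation straightforward. Matching calcium responses indicate that the stimulus is detected and drives the tectum similarly in both groups. Matching resting speeds argue against generally poor circulation, or a raised baseline that shrinks the relative increase. Imaging without anaesthetic avoids drug effects on neurons and vessels, while randomisation across three clutches and blind analysis protect against allocation and scoring bias.

Provided the halving is consistent across clutches and is estimated with larvae, rather than individual vessels, as the replicates, I would conclude that five days of exposure to 20 mM glucose impairs neurovascular coupling in the larval tectum, independently of the osmotic load of the bath. Comparable neuronal activity produces only about half the normal increase in red cell speed, which places the defect in signalling to the vessels or in their ability to respond.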